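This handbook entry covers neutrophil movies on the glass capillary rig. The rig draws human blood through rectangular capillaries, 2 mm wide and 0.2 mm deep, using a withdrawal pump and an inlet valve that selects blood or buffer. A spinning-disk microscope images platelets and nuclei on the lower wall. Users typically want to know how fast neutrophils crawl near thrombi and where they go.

1. Coat with 0.2 mg/mL fibrillar collagen, because it supports large thrombi.
2. Stain hirudinated blood with 1 µM DiOC6 and 2 µg/mL Hoechst, and use it within three hours. Direct staining makes rinsing unnecessary.
3. Fill the reservoir with 2.4 mL plus dead volume and withdraw at 80 µL/min. This follows from Q = γwh²/6 for width w, height h and shear rate γ of 100 s⁻¹. Much faster flow favors rolling.
4. Wait ten minutes, then film for twenty **with the valve on blood and the pump running**. This step matters most. Buffer gives a cleaner picture, but either rinsing or pausing slows neutrophils and abolishes their upstream preference, probably because the signal depends on continued thrombus growth.
5. Retrace thrombus outlines throughout the movie, since they expand. Exclude rolling cells, then measure speed, angle to flow and distance to the nearest edge.
6. Confirm that healthy cells head upstream and stay closer to thrombi than equally many random tracks of the same length and speed. Speed alone cannot demonstrate guidance.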